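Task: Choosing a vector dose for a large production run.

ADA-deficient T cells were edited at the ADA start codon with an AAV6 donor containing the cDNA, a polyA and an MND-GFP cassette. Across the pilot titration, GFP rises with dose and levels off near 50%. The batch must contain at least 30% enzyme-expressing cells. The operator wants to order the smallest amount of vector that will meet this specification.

Likely trap: The GFP curve tracks donor presence, and it is possible that no dose meets the specification. MND drives GFP independently and may suppress the native promoter that the cDNA relies on. The intervening polyA is no guarantee against this. The failure has been documented only narrowly, and some loci tolerate this layout, so check before ordering.

Check: Stain ADA at each dose alongside healthy, unedited and donor-only cells. Subtract unedited background, compare intensity with healthy cells, and divide the ADA-positive fraction by the GFP-positive fraction. A ratio near one lets you use the existing curve. If it is low, run junction PCR or ddPCR with one primer outside the homology arm.

Remedy: Frequent correct integration without ADA requires a new donor, since more vector or sorting will not restore expression. Remove MND, the intervening polyA and the cDNA's stop codon, and join ADA to GFP through P2A. Keep the genome below about 4.7 kb. Titrate again, and choose the lowest dose that reliably gives more than 30% ADA-positive cells.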